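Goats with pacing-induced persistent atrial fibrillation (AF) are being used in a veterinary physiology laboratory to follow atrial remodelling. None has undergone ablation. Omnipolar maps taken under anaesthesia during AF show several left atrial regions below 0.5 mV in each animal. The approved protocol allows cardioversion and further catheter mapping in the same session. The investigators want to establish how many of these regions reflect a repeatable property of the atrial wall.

Most people would cardiovert, pace at 600 ms and reject every region whose voltage recovered. That assumes the wall produces the same signal at any rate.

Consider how the signal forms. After each beat, sodium channels need time to recover. With a long interval, even compromised muscle may conduct well enough to give a sharp, tall deflection. With a short interval, less current is available, conduction slows and the deflection shrinks. AF imposes short intervals and irregular wavefronts together, and slow pacing takes both away. Recovery of voltage thus cannot identify which was responsible. You need a further condition with short intervals and regular wavefronts.

1. After cardioversion, collect a full bipolar map at 600 ms, followed by one at 250 ms. This order secures the slow map before rapid pacing can reinduce AF. Use one catheter, one pacing site and the same settings.
2. Discard beats without 1:1 capture, and suspend pacing if arterial pressure drops. For goats that cannot sustain 250 ms, note the shortest tolerated interval and analyse them apart.
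3. Match the AF map's density, and pair locations no more than 3 mm apart on the surface.
4. Apply common cutoffs of 0.5 mV for low and 0.2 mV for very low voltage.
5. A region that stays low at 600 ms is fixed. One that recovers but falls again at 250 ms is functional. One normal at both is unconfirmed. A recovered region without a fast map is indeterminate.
6. Give each count and calculate (fixed + functional) / all AF regions examined at both rates.

In human persistent AF, expect most recovered regions to be functional. Transfer to goats is uncertain, including the cutoffs and intervals, and their AF may be considerably faster than this pacing. Check whether AF voltages match the fast map better, vary the required overlap, and repeat from another pacing site. Any claim of fibrosis needs histology.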